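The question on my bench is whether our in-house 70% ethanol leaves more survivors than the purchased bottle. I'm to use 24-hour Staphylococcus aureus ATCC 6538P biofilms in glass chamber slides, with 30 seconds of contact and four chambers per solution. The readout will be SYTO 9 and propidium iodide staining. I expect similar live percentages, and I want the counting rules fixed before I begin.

I should look inside the green cells before calling any of them alive, and back the comparison with plating. This strain and exposure give many hollow green rings, easily confused with filled cells on a widefield scope. My best bet is that they're damaged. Two bottles could therefore give equal green percentages while leaving different numbers of survivors.

So I'll reserve the structured illumination system. Other labs' results don't all agree, which makes my own controls essential. Besides the two solutions, I need untreated and fully ethanol-killed chambers, plus duplicates of everything for colony counts. Rings gaining ground as colonies disappear would indicate damage. If they're already frequent in healthy chambers, I'll titrate SYTO 9 before going on.

My stain will be around 5 µM SYTO 9 with 30 µM propidium iodide (PI), and I'll score from unmerged channels. A green middle without PI goes under I. A red middle goes under R, even with a green border. A border with nothing inside goes under H.

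Assuming the rings do follow the kill, I'll try I/(I+R+H) first for each bottle's intact fraction. Letting damaged rings into the live group would scale my answer by 1+H/I. One ring for every filled green cell means a twofold error, and I can't assume the error is equal for both bottles.

If I want to probe the rings, I can follow a single field through DAPI, PI and finally SYTO 9, expecting them to become visible only at the end. A spare chamber with FM 1-43 added before SYTO 9 would help show where the border sits.

Losing my booking would leave me with widefield, where extracellular nucleic acids can make intact cells look red-shelled. I'd confirm against plates that staining wasn't underestimating survival before trying green as an upper bound on survivors and red as a lower bound on damage.

I'll pour the plates first, because colony counts will decide between the bottles.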